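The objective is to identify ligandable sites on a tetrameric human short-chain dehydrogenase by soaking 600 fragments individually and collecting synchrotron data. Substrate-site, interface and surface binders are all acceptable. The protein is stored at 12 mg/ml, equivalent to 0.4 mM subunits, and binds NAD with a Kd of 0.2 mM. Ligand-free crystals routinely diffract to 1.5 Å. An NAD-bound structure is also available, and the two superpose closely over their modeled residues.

Protein state. We will screen NAD co-crystals by default. PanDDA requires locally reproducible density, and loops left mobile by an absent cofactor can generate enough false events to obscure real binding. High resolution does not prevent this, and a superposition says nothing about unmodeled residues. We will compare both structures around the cofactor site for gaps, weak density and elevated B-factors, retaining the default if NAD orders the region or the comparison is inconclusive. Filling this pocket costs little, as its ligands would probably lack selectivity. Apo crystals will be used only if that pocket becomes our target or an apo pilot is clean.

Crystallization. Estimated occupancy, L/(L + Kd), must exceed 95%, where L is free NAD in the drop. After 1:1 mixing, a starting concentration of 5 mM would leave about 2.3 mM free and give only 92%. We will therefore add 10 mM to the protein, leaving about 4.8 mM free and giving 96%. A precautionary 15–30 minutes on ice will precede setup. No substrate or inhibitor will be included.

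Soaking. Fragments will be applied at 100 mM in 10% DMSO for 24 hours. Mock-soaked crystals must first retain NAD density and ordered loops. Any loss of occupancy will prompt addition of NAD to the soaking solution.

Pilot. Because this strategy has a narrow evidence base, release of the library will depend on a PanDDA run with about 40 solvent-only crystals and a small fragment subset. Recurrent loop events, especially in controls, will be treated as heterogeneity. We will build any missing ordered segments into the ground-state model and rerun, changing the protein state if the events continue.

Interpretation. Residual density adjoining credible ligands will be assessed for fragment-stabilized conformations before dismissal. Hits supported mainly by event maps will be labeled accordingly. We assume no particular hit rate and will not infer inhibition from binding.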